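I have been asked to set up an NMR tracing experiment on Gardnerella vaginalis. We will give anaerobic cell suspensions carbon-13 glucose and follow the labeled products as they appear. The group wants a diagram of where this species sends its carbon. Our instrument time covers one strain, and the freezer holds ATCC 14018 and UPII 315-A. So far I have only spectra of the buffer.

Each product peak will arise because enzymes in those particular cells move label into that compound. A broken enzyme would erase a branch from my diagram, however good the spectrometer.

I would ordinarily thaw ATCC 14018 because it is the type strain. However, its pyruvate formate-lyase gene has a premature stop codon, and it secretes no detectable formate. UPII 315-A releases formate, as other Gardnerella do, and another vaginal anaerobe can consume it. That branch belongs in my diagram, so UPII 315-A is my candidate.

Before buying label, I will list the enzymes behind every expected peak, check what is typical across the species' genomes, and inspect this strain's own genes for stops, frameshifts and truncations. Then I will grow three anaerobic cultures for about 48 hours and confirm secretion, subtracting uninoculated medium. Type status matters only between strains that pass.

The stop codon is the likely cause, though unproven, and its effects on other acids are unknown. I therefore could not simply draw formate onto a type-strain diagram afterward.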